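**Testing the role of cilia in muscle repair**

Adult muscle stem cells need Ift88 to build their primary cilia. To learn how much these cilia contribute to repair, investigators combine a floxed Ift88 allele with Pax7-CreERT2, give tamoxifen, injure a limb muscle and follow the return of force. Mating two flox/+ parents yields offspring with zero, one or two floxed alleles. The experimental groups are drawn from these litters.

Compare Cre-positive flox/flox mice with Cre-positive +/+ littermates, and give both tamoxifen. Leave Cre-positive flox/+ mice out, or treat them as a third group. Although they are plentiful, they are not safely normal, because deleting a single Ift88 copy in these cells can impair both ciliation and regeneration.

Counting them as controls moves the reference toward the knockout:

measured difference = true difference × (1 − ph)

Here p is the heterozygous share of controls, and h is the share of the knockout deficit that heterozygotes show. An intercross gives p = 2/3. If heterozygotes fall halfway, a third of the effect disappears, and each group needs a little over twice as many mice.

Plan the breeding accordingly. For 80% power at 5% significance, use n ≈ 16(SD/difference)² per group. When one parent carries a single Cre allele, breed about 8n pups.

Evidence on the size of h is limited, and it does not establish the same behavior for other genes or cell types. To estimate it locally, calculate (control − heterozygote)/(control − knockout) from the group means.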